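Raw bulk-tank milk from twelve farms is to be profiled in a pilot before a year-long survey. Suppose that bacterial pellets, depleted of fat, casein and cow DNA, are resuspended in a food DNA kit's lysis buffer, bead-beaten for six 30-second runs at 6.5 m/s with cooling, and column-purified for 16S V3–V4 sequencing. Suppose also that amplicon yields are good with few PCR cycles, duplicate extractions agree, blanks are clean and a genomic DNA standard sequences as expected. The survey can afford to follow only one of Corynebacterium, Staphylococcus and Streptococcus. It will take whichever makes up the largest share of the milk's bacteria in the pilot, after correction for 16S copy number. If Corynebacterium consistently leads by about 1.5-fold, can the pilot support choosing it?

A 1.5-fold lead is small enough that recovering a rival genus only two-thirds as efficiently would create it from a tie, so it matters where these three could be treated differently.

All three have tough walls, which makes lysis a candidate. To exclude it, you would need a control that starts with known numbers of intact cells, and you have none. Your DNA standard bypasses breakage, duplicates repeat any bias, and blanks address contamination. Good yields show only that enough cells opened, while copy-number correction cannot restore DNA that was never released.

Whether three minutes of hard beating leaves a meaningful imbalance is beyond what logic can settle. Experiments on raw milk have found that it can: Staphylococcus and Streptococcus commonly take a larger share when their walls are digested first, whereas beads alone favour Corynebacterium. Tougher walls are the probable explanation. This rests on few milks and may not carry over to every lab or kit (other labs' results are mixed), but it could account for a margin like yours.

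Before committing the year, run paired extractions on replicate pellets from your pilot milks. Keep one set as it is. Give the other half an hour with lysozyme and mutanolysin at 37 °C, followed by half an hour with proteinase K at 55 °C, and then beat and purify as usual. Choose Corynebacterium if it stays ahead after digestion. If another genus overtakes it, use a counted whole-cell mixture of all three to establish which extraction to believe.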